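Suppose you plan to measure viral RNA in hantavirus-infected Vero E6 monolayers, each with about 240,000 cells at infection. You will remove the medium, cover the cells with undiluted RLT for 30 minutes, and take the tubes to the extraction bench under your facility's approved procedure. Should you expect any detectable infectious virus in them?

Work forward from how the sample is made.

1. The tube holds lysed cells, so the relevant evidence must come from infected cells.
2. Harshness cannot replace that evidence. Unheated 1% SDS can leave these monolayers infectious where milder 0.5% NP-40 substitute leaves no detectable virus. Unheated protein lysates therefore stay contained until validated.
3. Your treatment is 30 minutes in undiluted RLT, which leaves no detectable virus in monolayers like yours.

It follows that you should expect none. Extract the RNA as planned under your approved procedure.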